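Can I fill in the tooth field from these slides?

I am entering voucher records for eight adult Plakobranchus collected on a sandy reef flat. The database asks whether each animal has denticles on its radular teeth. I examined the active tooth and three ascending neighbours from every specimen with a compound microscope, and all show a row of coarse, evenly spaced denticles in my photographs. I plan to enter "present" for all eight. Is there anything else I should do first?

The coarse, regular denticles in your photographs settle this, and they are just what one expects in Plakobranchus. Go ahead and enter "present".

A few teeth under a light microscope become a problem when the edges look smooth and any denticles would be very fine, as on the blades of some Elysia. There the optics may fail to resolve them, and one animal may have plain teeth in one part of the ribbon and denticulate teeth in another. A claim of smoothness then calls for electron microscopy of both limbs.

You are in no danger of recording a false absence. Your denticles are large enough to resolve, you have seen them in every specimen, and clear denticles on even one tooth establish that the animal makes them. Nothing on the remaining teeth could reverse that answer, so there is no reason to remount the radulae or book an electron microscope.

Attach a photograph with a scale bar to each record, note that you viewed the active tooth and three ascending teeth by light microscopy, and store the slides with the vouchers.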